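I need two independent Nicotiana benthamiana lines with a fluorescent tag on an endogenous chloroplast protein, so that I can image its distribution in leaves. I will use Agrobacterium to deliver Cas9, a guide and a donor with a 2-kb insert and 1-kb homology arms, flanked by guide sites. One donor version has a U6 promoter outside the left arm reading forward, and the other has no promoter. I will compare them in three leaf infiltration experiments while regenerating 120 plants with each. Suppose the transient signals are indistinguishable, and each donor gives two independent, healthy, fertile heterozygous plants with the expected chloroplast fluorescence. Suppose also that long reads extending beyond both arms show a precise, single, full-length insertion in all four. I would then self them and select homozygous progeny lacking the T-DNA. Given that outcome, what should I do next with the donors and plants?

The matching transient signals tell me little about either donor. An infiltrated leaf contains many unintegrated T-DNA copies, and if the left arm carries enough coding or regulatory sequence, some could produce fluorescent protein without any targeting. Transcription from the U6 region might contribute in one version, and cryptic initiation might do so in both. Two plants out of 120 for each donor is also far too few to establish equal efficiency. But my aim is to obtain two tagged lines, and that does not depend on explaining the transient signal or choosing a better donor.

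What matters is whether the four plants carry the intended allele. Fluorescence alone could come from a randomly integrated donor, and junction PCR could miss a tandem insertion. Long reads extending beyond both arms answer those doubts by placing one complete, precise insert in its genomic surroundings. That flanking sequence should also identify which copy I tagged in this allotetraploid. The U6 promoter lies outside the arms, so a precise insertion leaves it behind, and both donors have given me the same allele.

Those reads describe only the target locus, so could a donor copy elsewhere affect my images? Selecting against the T-DNA will remove copies still attached to it, but the flanking guide sites release a fragment that could integrate separately. To mislead me, that fragment would have to be both inherited and expressed. Independent plants are unlikely to share such an accident, and all four show the expected localisation. Looking at a few siblings that lack the targeted allele is a cheap check, and will also show me the chlorophyll background.

A regenerated plant can be chimeric, and a heterozygote can conceal an impaired protein, but selfing is the natural next step for both questions and I have two spare plants. With one unlinked T-DNA locus, about one seedling in sixteen should be homozygous for the tag and free of the T-DNA, so roughly a hundred per parent should be enough.

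A more efficient donor would only supply more of an allele I already have. I will store both versions, self all four plants, and take two independent, healthy, homozygous lines without the T-DNA forward for imaging.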